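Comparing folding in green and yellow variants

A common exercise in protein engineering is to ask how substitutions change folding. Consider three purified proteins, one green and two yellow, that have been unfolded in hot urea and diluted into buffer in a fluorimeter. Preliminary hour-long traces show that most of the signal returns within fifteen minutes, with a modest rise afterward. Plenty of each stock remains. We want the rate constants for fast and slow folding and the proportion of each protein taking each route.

The late rise may not be folding. Purified stocks can apparently contain misfolded, immature molecules that refold and only then complete their chromophores, typically providing 10–20% of recovery. Mistaking this for proline-limited folding understates that rate about eightfold for GFP, while leaving it out of the fit should drag the slow folding rate downward.

First, heat each protein for 10 minutes at 95 °C in 8 M urea with 1 mM DTT. Dilute it 100-fold into aerated buffer at 25 °C, and read undenatured protein alongside to correct for bleaching.

Next, repeat the denaturation with 5 mM dithionite to reduce the chromophore, and dilute into the same buffer without dithionite. Fit this reoxidation to F = A[1 − exp(−kmat·t)]. Every variant needs its own measurement, because rates span roughly 0.01–0.1 min⁻¹. Follow both experiments for about five maturation half-times, or three hours at 0.02 min⁻¹, sampling at least every 25 seconds initially.

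Fit the unreduced recovery, with all rates free, to

F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)] + A3[1 − exp(−k3·t)].

For GFP, expect about 1.5, 0.15 and 0.02 min⁻¹. The first two conventionally represent folding with correct and incorrect proline isomers.

If k3 equals kmat within uncertainty, assign it to a separate branch running from unfolded immature protein, through folded dark protein, to fluorescent protein. Report the folding fractions as A1/(A1 + A2) and A2/(A1 + A2), and the maturation share as A3/(A1 + A2 + A3). State whether the yield includes A3, which inflates it.

Drop an unsupported third term. If the rates disagree, investigate aggregation or trapped intermediates. If kmat approaches k2, fix k3 at kmat and treat the amplitudes as uncertain. Wholly immature protein falls outside this scheme.

The immature population remains an inference, although matches across variants with different maturation rates strengthen it. Removing oxygen should suppress the phase, and intact mass spectrometry may show species 2 or 20 Da heavier.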